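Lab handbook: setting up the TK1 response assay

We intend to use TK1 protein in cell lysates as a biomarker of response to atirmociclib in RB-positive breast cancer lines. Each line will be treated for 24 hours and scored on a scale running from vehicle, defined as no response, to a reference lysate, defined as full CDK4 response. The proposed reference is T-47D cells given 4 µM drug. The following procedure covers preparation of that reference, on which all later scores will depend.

1. Titrate before banking lysate. Treat triplicates for 24 hours with vehicle, 0.1, 0.4, 1.5 and 4 µM. In prostate cancer cells with RB, several E2F-regulated proteins partly recover at 4 µM. Should TK1 do that in breast cells, the reference would sit too high and inflate response scores.
2. Blot TK1 with phospho-RB, FOXM1 and cyclin B1, so that an unexpected TK1 band can be judged against related markers.
3. Stain part of every sample for DNA. The reference should represent G1 arrest, which a TK1 value alone cannot establish.
4. Include RB-deficient MDA-MB-468 cells and a more selective inhibitor, such as AU2-94, and measure growth at each dose. These help to expose effects that should not be scored as CDK4 response.
5. Plot without imposing a continuous decline. If TK1 turns upwards, one reading can correspond to two doses.
6. Bank the 4 µM lysate only if markers stay low, G2/M does not rise and MDA-MB-468 grows normally. Otherwise, prepare the reference at a lower dose with suppressed markers and G1 arrest.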